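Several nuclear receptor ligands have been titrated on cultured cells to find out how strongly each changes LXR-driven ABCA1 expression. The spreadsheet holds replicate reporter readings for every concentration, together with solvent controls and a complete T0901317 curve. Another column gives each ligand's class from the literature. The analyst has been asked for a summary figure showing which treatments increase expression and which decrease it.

A quick average by literature class could report that "inverse agonists" do almost nothing, when one member actually induces ABCA1 and others suppress it.

Write each reading as baseline plus change: S = B + d. The baseline includes any activation by endogenous sterols. The change depends on which coregulators the ligand favours, so neither scaffold nor label fixes its sign. A class mean equals B plus the mean of d, in which opposite changes cancel. BE1218 illustrates the risk, since it can partially activate an astrocytoma ABCA1 reporter that the related GSK2033 and SR9238 suppress. Support for that assignment is narrow, so let your own readings decide.

Recover d separately for each ligand by subtracting vehicle, then scale it to the reference change:

R = 100 × (compound − vehicle)/(T0901317 maximum − vehicle).

Plot each curve, and group by R at the working concentration. Positive values mark inducers and negative values suppressors, provided they exceed replicate error and cells remain viable. Use SRC1 coactivator recruitment to LXRβ as corroboration. Because B may include sterol activity, negative R does not prove inverse agonism.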